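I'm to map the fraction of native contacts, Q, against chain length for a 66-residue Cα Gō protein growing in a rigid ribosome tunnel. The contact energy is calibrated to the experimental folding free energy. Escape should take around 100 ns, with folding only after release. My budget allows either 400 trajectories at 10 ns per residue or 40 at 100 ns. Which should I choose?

Overly sticky contacts would be my first worry, but the calibration deals with that.

What about feeding a narrow passage from one end? Each arrival needs the earlier ones to move along. If supply outruns that movement, material backs up, and pieces touch that would otherwise stay apart.

Here the supply is residue addition, and room is made by outward diffusion. Escape time is my rough guide to that, and 10 ns is only a tenth of it. The 400 runs could give me tight error bars around an inflated Q, which I'd mistake for early structure.

So growing too fast can add native contacts, probably through crowding, even in a protein that waits until release to fold. The interval must allow for transport as well as folding. I'll take the 40 runs at 100 ns. Since the threshold probably shifts with friction and tunnel shape, I'll also request time for 30 independent runs at 1,000 ns and compare mean Q, with uncertainties, at each length. If the profiles agree, I keep 100 ns. If the faster one lies higher, I slow down and test again.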